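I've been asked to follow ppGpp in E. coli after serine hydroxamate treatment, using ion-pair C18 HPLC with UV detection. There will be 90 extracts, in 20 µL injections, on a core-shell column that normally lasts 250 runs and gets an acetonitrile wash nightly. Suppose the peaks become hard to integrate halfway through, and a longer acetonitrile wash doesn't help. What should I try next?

I'd be loading crude material repeatedly while cleaning in only one way. Whatever that cleaning can't dissolve stays behind, and a compound that clings to the residue can suffer long before the equipment wears out. More of the same cleaning achieves little.

Here the residue is probably divalent metals, which bind phosphates. The ppGpp peak can split into sharp and flat components after just 30–50 injections. Integrating only the sharp one would make my later samples read low, and I might report a decline that never occurred.

So I'd try EDTA, which restores this peak, before buying a column. Having confirmed pH 8 tolerance, I'd run 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly 30 mL of 5% acetonitrile to prevent precipitation. The organic wash and ion-pair reloading follow. No improvement would send me looking for column damage. Better still, I'll schedule this from the outset, initially every 20–25 injections. If extracts spiked at my expected levels remain unquantifiable, ppGpp and pppGpp will need their own anion-exchange run.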